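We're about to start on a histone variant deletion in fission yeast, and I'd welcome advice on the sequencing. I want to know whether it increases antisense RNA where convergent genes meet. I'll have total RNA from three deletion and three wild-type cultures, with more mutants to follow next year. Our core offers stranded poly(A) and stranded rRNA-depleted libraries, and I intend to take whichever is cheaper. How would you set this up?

Most people would buy the cheaper library and treat a flat result as a negative. In bloodstream-form *Trypanosoma brucei* Lister 427, that misses real changes. Antisense peaks from losing the DNA base J appear only after poly(A) selection, while a broad near doubling from losing histone variant H4v appears only after depletion. That doesn't establish what your yeast will do, but a similar split would let price determine your conclusion.

Use this first deletion as the check. Treat all six RNA samples with DNase and put each through both of the core's kits. Count antisense separately from sense, in windows small enough to resolve your genes. Scale to reads per million mapped reads, then calculate deletion over wild type for each kit. Plot both profiles against gene boundaries, looking for local peaks as well as extended increases.

If neither moves, say that you detected no antisense change, without declaring termination normal. If both change alike in the same places, follow that effect with the cheaper kit. If they disagree more than your replicates do, keep both. Whatever the outcome, start each of next year's mutants with both.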